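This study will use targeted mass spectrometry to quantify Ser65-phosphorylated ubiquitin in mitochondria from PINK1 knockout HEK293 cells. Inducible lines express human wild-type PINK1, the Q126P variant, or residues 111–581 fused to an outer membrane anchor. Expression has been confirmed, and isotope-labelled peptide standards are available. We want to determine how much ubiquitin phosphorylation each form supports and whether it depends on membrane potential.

**Predictions.** We will classify constructs by delivery route before examining abundance. Wild type should activate upon depolarization. The anchored fusion should give little or no phosphorylation in either condition, however well it accumulates, probably because it bypasses engagement with the TOM complex. It will therefore not serve as our maximum, despite reports that similar fusions recruit Parkin.

**Construct checks.** Sequencing must confirm that each fusion retains everything from Ile111 onward. Residues 111–135 form a predicted helix that packs against the C-terminal extension, and even slight shortening loses activation. Q126P lies in this helix and should impair TOM association and activity.

**Controls.** We will add kinase-inactive D384A and HSP60 presequence–PINK1(111–581) at comparable induction. The latter should activate upon depolarization, separating targeting from truncation. All lines will receive vehicle or 10 µM CCCP for three hours. Immunoblots will verify depolarization by OPA1 cleavage and import by basal PINK1 cleavage. Import alone will not count as activation.

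**Calculation.** Mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin will each be reported as:

Relative level = (signal / mitochondrial reference protein) / (the same ratio in depolarized wild type).

**Interpretation.** Provided the controls work, three rules apply.

- Abundant, uncleaved fusion without phospho-ubiquitin is the expected consequence of anchoring.
- Normal PINK1 and phospho-Ser228 without phospho-ubiquitin suggest faulty substrate recognition.
- Reduced PINK1 lacking both phosphorylation signals suggests a catalytic or helix interface defect. Blue native PAGE will follow, since interface mutants lose the roughly 700 kDa PINK1–TOM complex more severely than D384A.

**Limits.** The anchoring prediction derives from immunoblots of one anchor in one cell background, and findings elsewhere are mixed. Mass spectrometry may reveal weak activity, so we will report detection limits. Any anchored signal will be checked across an induction series, with Parkin recruitment measured in parallel.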